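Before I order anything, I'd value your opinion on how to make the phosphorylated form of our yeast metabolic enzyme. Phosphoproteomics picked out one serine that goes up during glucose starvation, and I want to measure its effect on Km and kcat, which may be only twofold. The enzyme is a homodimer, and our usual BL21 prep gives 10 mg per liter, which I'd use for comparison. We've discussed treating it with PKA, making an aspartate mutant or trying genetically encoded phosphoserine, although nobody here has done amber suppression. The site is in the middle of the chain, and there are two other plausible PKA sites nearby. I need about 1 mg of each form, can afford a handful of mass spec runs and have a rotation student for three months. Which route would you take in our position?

I'd use genetically encoded phosphoserine. A twofold effect needs high occupancy at one site, PKA may hit the neighbors, and aspartate often mimics phosphate poorly. Even at a tenth of your usual yield, a few liters should suffice.

1. Get a matched plasmid and host system, such as the Oregon State GCE4All system through Addgene. A serB deletion strain lacking release factor 1 limits truncation, which matters because fragments could dimerize with full-length enzyme.

2. Spend the first month on the GFP control and small expression trials. Use a C-terminal tag if tolerated, and purify with phosphatase inhibitors.

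3. Make wild type in the same host with the same tag, since differences from your usual BL21 prep could alone produce a twofold change.

4. Check occupancy on Phos-tag gels, aiming for 90% or more, which gives about 80% doubly modified dimers. Save mass spectrometry for intact mass and site confirmation.

5. Measure kinetics on three independent preps, with and without phosphatase, treating wild type likewise. Reversal within one prep is your strongest evidence.

If you have no usable protein by week six, try PKA with the two neighboring sites changed to alanine, comparing against that same mutant mock-treated. Keep aspartate for yeast experiments, provided it reproduces the real phosphate's effect.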